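Seeing a plankton species classed as a light user in winter and a feeder in summer, one might hastily announce a seasonal switch. But these labels come from matching RNA to a database, and another database can abolish the switch, probably because genes absent from the reference appear unexpressed.

It is equally easy to read a tiny P value as proof that a drug slows aging in mice. Another cohort may live longer too, yet show no clear slowing, probably because the fitted curve's starting level and slope compensate for each other. Both conclusions are secure only within the circumstances that produced them.

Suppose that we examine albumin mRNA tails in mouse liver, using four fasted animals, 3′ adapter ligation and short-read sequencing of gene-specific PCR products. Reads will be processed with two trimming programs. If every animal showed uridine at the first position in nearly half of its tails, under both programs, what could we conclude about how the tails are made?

All of this agreement arises downstream of one choice, whose effect therefore goes unmeasured.

- The unchanged database or cohort corresponds to the library method.
- Resampling reads or adding mice to one cohort corresponds to retrimming reads or adding livers.
- The feeding switch or slower aging corresponds to the claim that uridine is added first.

The match is one of logic only. On maternal mRNAs, amplicons can show this much junction uridine while other methods show little, for unknown reasons. That is grounds to suspect an overcount in liver, and with it a spurious step in tail synthesis.

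We could so far report only an amplicon pattern that may be technical. Unlike the plankton case, changing the analysis is insufficient, because the bias may already be in the reads. Prepare ribodepleted RNA-seq libraries from the same livers and examine a few dozen albumin junction reads, checked against the genome. Ask separately whether non-A bases are present, how common they are and where they sit. If abundant first-position uridine is confirmed, look for uridine followed by adenosine within individual reads before suggesting an order of addition.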